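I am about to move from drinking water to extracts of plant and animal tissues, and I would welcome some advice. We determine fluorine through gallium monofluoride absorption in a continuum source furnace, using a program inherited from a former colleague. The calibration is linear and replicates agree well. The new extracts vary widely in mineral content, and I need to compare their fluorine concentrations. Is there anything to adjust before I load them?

Find out how hot that program vaporizes. Good linearity and precision cannot show whether it is hot enough to activate matrix interferences. Around 1600 °C, expect calcium-rich samples to read perhaps a fifth low, probably because atomized calcium ties up fluorine. The same calcium may do nothing at 1300 °C. Phosphate errs in the other direction, and increasingly so with heat, so mineral differences could pass for fluorine differences.

Keep gallium in excess, use your modifiers, and pyrolyze near 500 °C. Plot signal against vaporization temperature between 1000 and 1600 °C for a standard and contrasting extracts. Choose a point just after the crest, which usually means 1300 °C, and do not raise it for the mineral-rich samples. Because little is known about how closely these numbers transfer between furnaces, compare a fluoride standard alone, with calcium and with phosphate.

For the samples themselves, aim for about 0.1 mg/L after dilution and calibrate by standard addition. That compensates for altered sensitivity, but any remaining phosphate bands require further dilution.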